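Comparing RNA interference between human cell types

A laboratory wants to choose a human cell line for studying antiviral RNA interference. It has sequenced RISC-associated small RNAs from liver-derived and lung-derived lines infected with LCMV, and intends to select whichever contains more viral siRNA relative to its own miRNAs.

Ranking by 21–23-nt reads alone may reward the wrong RNA. Abundant LCMV 5′-end fragments carrying a non-templated G appear largely Dicer-independent, persist through RISC purification, and extend into that window from a 20-nt peak. Align with soft clipping, include clipped bases in read length, and count terminal reads with this G separately. Retain other terminal reads, because likely siRNAs cluster there too. Compare viral 21–23-nt reads per million host miRNA reads with and without the G-bearing class. Evidence for this correction is limited, so first inspect each line's dominant viral reads.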